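What does a combined measurement leave out?

Averaged over a catalogue of unstable yeast transcripts, DNA packaging shows a shallow dip at transcript ends. The dip belongs chiefly to a minority, possibly stable transcripts listed by mistake, but looks like a weak property of them all.

In bacterial cultures followed by heat output, an additive may alter maximal growth rate and apparent nutrient affinity in compensating directions, leaving early growth nearly normal. Each summary conceals how differently its constituents behave.

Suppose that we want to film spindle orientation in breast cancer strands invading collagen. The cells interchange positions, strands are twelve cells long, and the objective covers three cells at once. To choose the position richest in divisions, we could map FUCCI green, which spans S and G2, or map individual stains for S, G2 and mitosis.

Green is the combined measurement here. Like the catalogue, it spreads one group's feature over everyone, and like the growth rate, it permits cancellation. Cells can replicate among followers and edge forward in G2, making leaders the most frequent dividers despite the least EdU labelling. A level green map could lead us to film the wrong cells.

Use the individual stains, particularly as this drift is not seen consistently between laboratories. Plot G2 (cytoplasmic cyclin B1 without phospho-histone H3) over EdU-positive S by rank. If the ratio increases forward, check that older G2 cells, unlabelled by pulses of 15 to 120 minutes, lie ahead. Aim where the raw phospho-histone H3 fraction peaks, and confirm by counting divisions in the first movies.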